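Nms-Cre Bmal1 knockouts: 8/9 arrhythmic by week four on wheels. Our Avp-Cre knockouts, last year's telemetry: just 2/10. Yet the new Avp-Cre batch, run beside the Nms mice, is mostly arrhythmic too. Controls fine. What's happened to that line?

Probably nothing, since the recording method changed too. Avp-Cre Bmal1 knockouts usually keep a weak, long-period home-cage rhythm, yet can lose their wheel rhythm after two or three weeks of darkness, much like Nms knockouts. This may not hold in every colony, so check yours.

1. Measurement is my first suspect. Check daily revolutions, since sparse running can hide a rhythm. Then reanalyze both cohorts' activity with identical days of darkness, bins and thresholds, searching 20 to 30 hours. Score weeks one and four separately, since early cycles can mask later loss.
2. Germline deletion could have produced flox/null mice. Test ear DNA for the recombined allele, reconfirm the driver with Avp-specific primers to exclude an Nms mix-up, and replace affected breeders.
3. Age, sex or background may differ, so compare colony records and match the next cohort.

To confirm, re-entrain the new mice and record four weeks of darkness by telemetry or infrared sensors, half without wheels. Late rhythms surviving only in motion or temperature, or only without wheels, would implicate the assay.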